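Glance at strong STAT6 phosphorylation in a donor's B cells, and you might declare a strong response to the cytokine IL-13. You could be wrong, because a clipped form of the receptor fires that opening signal while damping the gene expression that should follow.

A protein designer can be fooled by a small helical bundle that withstands heating. It looks finished, yet may hardly bind its target, possibly because the helices present the binding motif at the wrong angle.

The mechanisms differ, but each time an undemanding milestone is mistaken for the goal.

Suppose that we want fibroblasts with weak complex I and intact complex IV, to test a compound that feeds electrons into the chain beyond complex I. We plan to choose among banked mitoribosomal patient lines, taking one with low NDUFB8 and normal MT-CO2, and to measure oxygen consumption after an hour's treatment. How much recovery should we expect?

Our selection treats possession of a subunit as the goal, when it is only a milestone. MT-CO2 resembles the opening signal or the folded bundle, while the compound needs complex IV actually to reduce oxygen. Recovery could fall short, and we might discard a good compound.

In mitoribosomal fibroblasts, normal MT-CO2 can conceal complex IV deficiency, even though mitoribosomes make it. So we cannot forecast recovery from those two bands. First blot nuclear-encoded COX4 separately and measure respiratory enzyme activities, including complex III. Accept a line only if the downstream activities and several complex IV subunits are normal.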